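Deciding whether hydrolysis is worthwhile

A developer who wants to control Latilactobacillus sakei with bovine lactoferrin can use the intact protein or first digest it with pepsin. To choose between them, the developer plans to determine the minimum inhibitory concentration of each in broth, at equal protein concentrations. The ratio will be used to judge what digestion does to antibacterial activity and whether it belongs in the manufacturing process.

Stop the digest by gradually adding 1 M NaOH to pH 8.0, then match the intact sample's pH and salt. Against at least one L. sakei strain, the familiar stop of 80 °C for 15 min yields a digest about twentyfold weaker, whereas the pH-stopped digest roughly equals intact lactoferrin. A comparison using heated digest would therefore blame pepsin for a difference that depends on the stop.

Judge digestion from the pH-stopped sample. If it only ties with the intact protein, and potency is the sole aim, leave digestion out of the process.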